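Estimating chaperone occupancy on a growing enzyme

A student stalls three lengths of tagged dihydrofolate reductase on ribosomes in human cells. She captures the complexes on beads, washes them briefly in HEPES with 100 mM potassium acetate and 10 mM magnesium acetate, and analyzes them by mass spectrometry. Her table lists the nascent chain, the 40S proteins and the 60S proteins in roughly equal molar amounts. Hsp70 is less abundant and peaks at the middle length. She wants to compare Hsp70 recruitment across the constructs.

The standard calculation is appropriate here. For each sample, divide the intensity-based absolute quantification (iBAQ) value of Hsp70 by the mean value for the large-subunit proteins. This gives approximate copies per ribosome. Plot that ratio against chain length, show the spread among independent preparations, and use an untagged control to assess binding to the beads.

Such ratios need more scrutiny when a harsh wash, such as high salt with arginine, has stripped away the 40S subunit. Ribosomal proteins on the uncovered face of the 60S may then attract Hsp70, which has to be located before it can be credited to the nascent chain. In this preparation, however, the two subunits were recovered in equal amounts after a mild wash. The interface remains covered, so there is no reason to investigate binding caused by subunit loss.

The student can read the peak as evidence that recruitment is greatest at the middle length, as expected if sites emerge and are later buried by folding. Because Hsp70 can dissociate during isolation, she should note that occupancy in cells may be higher.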